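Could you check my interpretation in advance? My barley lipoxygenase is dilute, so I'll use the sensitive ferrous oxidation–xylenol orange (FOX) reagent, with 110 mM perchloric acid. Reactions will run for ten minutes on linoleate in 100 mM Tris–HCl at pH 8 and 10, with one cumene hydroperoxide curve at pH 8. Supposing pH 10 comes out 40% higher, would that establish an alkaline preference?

You're changing the liquid that holds the product while keeping one conversion factor. Assays can respond more strongly in one liquid than another, in which case equal concentrations look different. Your two Tris solutions could supply that whole 40%, leaving you claiming a preference the enzyme lacks.

FOX sensitivity varies about 1.5-fold across Tris at pH 8 to 10 with your reagent. Stronger acid won't rescue it: at 440 mM, pH 10 gives roughly double the pH 8 response. The explanation isn't known.

Make standards and a blank in each of your reaction buffers, staying within the linear range, which ends around 20–35 µM for this reagent. Subtract the no-enzyme control at each pH and divide by that pH's slope. Only a difference remaining after this conversion counts as evidence about the enzyme.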